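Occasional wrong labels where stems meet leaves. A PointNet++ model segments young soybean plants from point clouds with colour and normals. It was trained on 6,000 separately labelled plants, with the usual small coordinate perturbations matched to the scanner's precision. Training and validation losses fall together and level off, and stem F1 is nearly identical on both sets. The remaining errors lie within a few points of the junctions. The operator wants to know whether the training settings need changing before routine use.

Keep the current settings. Jitter far above scanner noise is worth trying when a network overfits a few dozen plants, probably by memorising their point positions. The warning signs are held-out loss that climbs during training and much worse stem F1 on unseen plants. This model learned from 6,000 plants and does equally well on held-out ones, so there is no such gap to close. Inspect the hand labels at the junctions, where boundaries are often ambiguous, confirm the score on untouched plants, and put the model to work.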